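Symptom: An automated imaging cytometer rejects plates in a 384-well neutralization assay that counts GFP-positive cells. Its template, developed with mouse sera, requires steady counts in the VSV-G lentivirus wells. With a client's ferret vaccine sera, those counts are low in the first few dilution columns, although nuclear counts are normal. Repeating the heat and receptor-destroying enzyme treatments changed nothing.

Suspect the control envelope. Properly treated ferret serum can still neutralize VSV-G nonspecifically, whatever instrument reads the plate, so further treatment is unlikely to help.

Rerun complete dilution series of several immune and pre-immune samples with RdPro (modified RD114) particles beside VSV-G. Express background-subtracted GFP counts as percentages of each virus's no-serum counts. If RdPro stays around 100% with no slope, use it in the ferret template. Do not skip this check, since little has been reported on RdPro here. Mouse templates can use either envelope, but test both for any new species.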